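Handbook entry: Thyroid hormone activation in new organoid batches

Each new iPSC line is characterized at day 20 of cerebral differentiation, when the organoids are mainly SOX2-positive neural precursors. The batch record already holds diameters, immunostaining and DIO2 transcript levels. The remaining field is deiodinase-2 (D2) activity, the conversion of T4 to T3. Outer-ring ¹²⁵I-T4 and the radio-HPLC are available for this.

Assay sonicated tissue. Medium from live organoids this young can lack detectable T3 despite active D2. Precursors may retain T3, although this is untested, and deiodinase-3 (D3) may destroy it.

1. Wash several exactly age-matched pools in cold PBS, because activity changes within days.
2. Sonicate on ice in 0.1 M phosphate, 1 mM EDTA and 0.25 M sucrose, so detection no longer requires export. Reserve a protein aliquot, then add the cofactor dithiothreitol to 20 mM.
3. Combine 50–100 µg protein, 100,000 cpm freshly purified tracer and 1–2 nM T4 in 200 µL. Include 10 nM unlabeled T3 to compete for D3.
4. Incubate for 1–3 hours at 37°C, with tissue-free blanks for background. Pilot these starting conditions for linearity and under 20% T4 consumption.
5. Extract everything with two volumes of cold methanol to recover bound product. Centrifuge, dilute the supernatant with 20 mM ammonium acetate, and chromatograph.
6. Record 2 × blank-subtracted fraction of counts in T3 × pmol T4 ÷ (mg protein × hours). Doubling accounts for label released as iodide.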